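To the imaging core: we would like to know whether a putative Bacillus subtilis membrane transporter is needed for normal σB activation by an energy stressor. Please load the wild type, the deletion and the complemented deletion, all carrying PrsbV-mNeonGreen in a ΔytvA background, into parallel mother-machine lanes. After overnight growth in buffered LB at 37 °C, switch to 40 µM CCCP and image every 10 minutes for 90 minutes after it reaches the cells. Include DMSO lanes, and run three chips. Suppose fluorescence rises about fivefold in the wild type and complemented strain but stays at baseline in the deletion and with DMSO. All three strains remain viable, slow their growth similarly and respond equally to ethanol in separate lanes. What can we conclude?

The deletion stays at baseline while the wild type rises fivefold, and putting the gene back restores the response. That makes a polar effect or an unrelated mutation an unlikely explanation. The flat DMSO lanes argue against the solvent, the medium switch or the imaging as the stimulus, and removing YtvA from all three strains takes away the obvious route by which blue excitation light could activate σB.

A fluorescent reporter is easiest to trust in well-energized cells, because it has to be transcribed, translated and matured, and CCCP drains the energy supply. Could the deletion activate σB but fail to make the protein? The ethanol response shows that its reporter and σB work, though not under uncoupling. More telling is that it stays viable and slows its growth no more than the strains that light up. A collapse of protein synthesis confined to the deletion fits that poorly. Similar growth also means that reduced dilution of the fluorophore cannot explain the difference.

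I also wonder whether the deletion receives the same stress. A transporter might alter CCCP accumulation, and the chip material can absorb hydrophobic compounds. But timing starts when the drug reaches the cells, the strains run in parallel on three chips, and their comparable slowing indicates a comparable physiological hit. Ninety minutes is evidently enough for the normal response, and ten-minute sampling should not miss a stable fluorescent protein. A much later response in the deletion would still be abnormal.

Ethanol signals mainly through the stressosome and RsbU, whereas energy stress signals through RsbQ and RsbP. Retaining one response while losing the other therefore suggests a defect on the energy side, before the branches converge on RsbV.

I would conclude that the transporter is needed for normal σB activation by CCCP under these conditions, and is dispensable for the ethanol response. Provided the pattern holds on each chip, I am confident enough to report that without further controls. The result does not establish that the protein senses energy directly, that its transport activity is involved, or that every energy stressor requires it.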